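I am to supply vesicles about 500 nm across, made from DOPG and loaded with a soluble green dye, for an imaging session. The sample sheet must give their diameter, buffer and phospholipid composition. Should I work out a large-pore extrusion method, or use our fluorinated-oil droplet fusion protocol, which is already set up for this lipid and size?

The droplet route ends with my discarding a phase that has touched all the material. Such a step can take more of one ingredient than another, so that the recipe no longer describes the product. With DOPC/DOPG blends it does: DOPC survives about a third as well, probably because the oil takes it up. For a blend I'd have to set the input from measured retentions and analyse the output.

But a ratio needs at least two lipids before it can shift, and I have one. My dye is soluble cargo. However much DOPG goes missing, the remaining phospholipid is still all DOPG.

So extrusion would gain me nothing on composition. I'll run the droplet protocol unchanged and size the batch as usual.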